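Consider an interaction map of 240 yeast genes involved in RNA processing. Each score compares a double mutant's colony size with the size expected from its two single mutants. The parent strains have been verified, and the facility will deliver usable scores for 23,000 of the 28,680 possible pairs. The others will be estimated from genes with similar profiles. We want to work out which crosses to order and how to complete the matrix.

Each cross supplies one entry in each of two genes' profiles, and two profiles can be compared only at partners measured in both. Suppose pairs among N genes are sampled at random with probability f. A third gene is then measured against both members of a given pair with probability f², giving about Nf² shared partners.

Alternatively, we could cross a random panel of m genes with everything. The unmeasured fraction would be roughly (1 − m/N)². Setting this equal to 1 − f gives m ≈ N(1 − √(1 − f)) partners common to all genes. When half or more of the map is missing, such a panel can impute better, probably because scattering leaves too little overlap to identify neighbors reliably.

Here, however, f = 23,000/28,680 ≈ 0.80. Scattering provides about 154 shared partners, while the panel would provide about 133. Overlap is plentiful, and coverage is well above the approximate 60% guideline for scattering. We therefore use ordinary random sampling.

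1. Choose the pairs at random, and set aside several hundred scores for validation. Exclude these from all similarities, features and fitting.
2. Rank each gene's neighbors by the root mean squared score difference over shared partners, which is Euclidean distance adjusted for their number.
3. For pair A–B, take A's scores with the five nearest neighbors of B measured against A, and the corresponding five scores for B.
4. Add 25 scores between A's neighbors and B's neighbors, descending both rankings to skip gaps.
5. Fit a linear regression of measured scores on these 35 features, and predict the missing and reserved pairs.
6. Correlate predictions with the reserved scores, expecting positive interactions to be harder to predict than negative ones.

This counting argument does not prove which design predicts better, and findings differ among laboratories. If a comparable dense map exists, check by repeatedly masking it to 80% coverage under each design.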